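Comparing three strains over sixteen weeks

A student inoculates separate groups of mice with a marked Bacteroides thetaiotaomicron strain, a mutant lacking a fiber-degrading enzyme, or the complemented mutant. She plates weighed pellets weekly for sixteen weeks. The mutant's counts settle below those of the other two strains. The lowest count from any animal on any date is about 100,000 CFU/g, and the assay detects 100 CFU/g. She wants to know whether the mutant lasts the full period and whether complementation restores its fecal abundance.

The usual approach is to read persistence from fecal counts, and its weakness lies in treating negative cultures as loss of the strain. Bacteria can remain in the intestine through many weeks of blank plates, making a mutant seem more defective, and its complement less effective, than it is. When animals turn negative, final carriage must be judged by culturing individual gut segments at necropsy.

In this example, however, no animal turns negative. Even the lowest count is about a thousand times the detection limit, so there is no apparent disappearance to investigate. The fecal series answers both of the student's questions.

She should therefore proceed in the standard way, plotting log CFU/g against time for each mouse and comparing the groups at the planned endpoint. A Kruskal–Wallis test followed by Dunn's comparisons suits small groups. She can report that the mutant persisted for sixteen weeks at lower fecal abundance. To describe rescue, she should give the size and uncertainty of the complement's differences from both other strains, since a nonsignificant test alone does not show equivalence.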